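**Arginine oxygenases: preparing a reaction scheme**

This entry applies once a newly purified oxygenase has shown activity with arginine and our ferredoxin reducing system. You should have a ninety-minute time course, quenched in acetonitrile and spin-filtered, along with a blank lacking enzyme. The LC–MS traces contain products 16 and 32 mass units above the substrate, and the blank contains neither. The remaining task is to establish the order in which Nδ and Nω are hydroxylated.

A monohydroxyarginine peak can include material formed from dihydroxyarginine without enzyme. Your blank cannot show this, since it contains no dihydroxy product. Evidence for the reversion is limited, so test each system.

1. Inject fresh filtrates after a short, fixed delay, so that handling affects them equally.
2. Quantify each isomer using MS/MS fragments verified with standards, because the isomers can coelute.
3. **Keep the same filtrates at room temperature and reinject after hours, a day and a week.** This is the essential step, because whatever grows as dihydroxyarginine disappears has a nonenzymatic source. Normalize to an internal standard to cancel evaporation and drift.
4. Fit calibrated dihydroxy concentrations to D(t) = D₀exp(−kt), since slow decay may barely affect fresh samples. Estimate its contribution as f·k·∫D dt across incubation and handling, where f is isomer gained per D lost. A clear surplus suggests another source, though quenching may change k.
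5. Offer each isomer as substrate and examine early points. An intermediate should be consumed, while a breakdown product should trail dihydroxyarginine.
6. Draw suspected breakdown with dashed arrows, because it remains a proposal.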